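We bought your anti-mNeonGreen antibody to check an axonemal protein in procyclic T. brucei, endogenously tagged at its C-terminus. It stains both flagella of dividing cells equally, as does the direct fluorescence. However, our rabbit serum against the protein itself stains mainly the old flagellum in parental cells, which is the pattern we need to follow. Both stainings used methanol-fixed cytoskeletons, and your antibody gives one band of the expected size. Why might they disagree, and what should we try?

My best bet is that the C-terminal tag is letting a normally late protein enter the growing flagellum. Our antibody agrees with the direct fluorescence, so it appears to be reporting the fusion correctly, but the right size and location don't guarantee native timing. There are three main possibilities:

- Standard C-terminal tagging replaces the 3′ UTR, which often controls expression in trypanosomes, and the tag may also disturb interactions or processing that delay incorporation. Try mNeonGreen at the N-terminus, keeping the native 3′ UTR. That tag can also perturb the protein, so check it against the parental serum pattern.
- The serum may prefer an epitope that becomes modified or exposed as the flagellum matures. Compare methanol with formaldehyde fixation to test accessibility, and try lambda phosphatase before staining to test for phosphorylation.
- The serum may recognise another protein enriched in old flagella. Check whether staining disappears after RNAi or knockout, allowing several divisions, and affinity purify the serum if it persists.

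First, stain the tagged line with the serum and a far-red secondary, with parental cells alongside. If the serum still favours the old flagellum while mNeonGreen is equal, suspect the epitope or cross-reactivity, although a remaining untagged allele could also produce this. If the serum now stains both equally, suspect the tag. Use unsaturated images and compare intensity per unit length.

Meanwhile, use the serum on parental cells to follow the old flagellum, since anti-mNeonGreen won't distinguish it in this line. Confirm identity in cells with two kinetoplasts, where the new flagellum arises from the more posterior basal body.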